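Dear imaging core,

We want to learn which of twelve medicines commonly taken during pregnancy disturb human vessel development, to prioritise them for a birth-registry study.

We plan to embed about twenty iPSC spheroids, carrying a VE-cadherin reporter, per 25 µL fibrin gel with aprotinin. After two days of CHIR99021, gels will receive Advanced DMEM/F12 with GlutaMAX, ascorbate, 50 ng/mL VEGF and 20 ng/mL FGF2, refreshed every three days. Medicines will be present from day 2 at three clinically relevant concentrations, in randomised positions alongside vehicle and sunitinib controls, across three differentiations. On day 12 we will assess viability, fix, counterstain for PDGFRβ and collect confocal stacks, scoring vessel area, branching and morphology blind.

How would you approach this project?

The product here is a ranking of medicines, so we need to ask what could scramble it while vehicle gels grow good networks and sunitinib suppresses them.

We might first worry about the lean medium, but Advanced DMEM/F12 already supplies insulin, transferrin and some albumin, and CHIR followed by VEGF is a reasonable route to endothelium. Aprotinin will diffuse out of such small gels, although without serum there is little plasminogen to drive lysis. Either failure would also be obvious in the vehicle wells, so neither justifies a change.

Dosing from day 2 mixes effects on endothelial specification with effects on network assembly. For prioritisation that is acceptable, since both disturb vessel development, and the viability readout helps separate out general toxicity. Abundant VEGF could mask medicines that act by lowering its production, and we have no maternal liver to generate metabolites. We cannot easily supply a liver, but the growth factors are our choice, and a masked medicine would never reach the registry study. Is there any single medium in which we could trust a negative? Simply omitting the factors might reveal one class of effect while hiding another that depends on stimulated sprouting.

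Whether these cultures even grow unsupplemented cannot be settled by argument. It has been found experimentally that they do, giving similar final networks, and that a compound can abolish vessels in one medium while largely sparing them in the other. Neither is consistently more sensitive. That knowledge rests on few compounds, but it means that retesting only our hits would leave the misses undiscovered.

I would run all twelve medicines in basal medium and in 50 ng/mL VEGF plus 20 ng/mL FGF2 on the same plates, scoring each against vehicle in the same medium and shortlisting hits from either. A small vehicle-only run beforehand will confirm that our line makes networks in both.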